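Dear colleague,

Acetonitrile precipitation is meant to rid serum of protein while leaving its metabolites for analysis. Yet signals can be weaker than when the serum is acidified beforehand, probably because bound metabolites sink with the protein. Adding acid to the finished extract brings nothing back.

A clearing spin has a similarly modest job, removing debris from homogenised worms. Without detergent, it also removes membranes and their proteins, sometimes more in a mutant than in its control. Both methods decide what can be measured before measuring begins. Now to your plan.

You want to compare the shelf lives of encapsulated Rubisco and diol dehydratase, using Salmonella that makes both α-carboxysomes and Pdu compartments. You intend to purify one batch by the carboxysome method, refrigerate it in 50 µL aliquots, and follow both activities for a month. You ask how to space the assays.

Your whole calendar rests on one isolation delivering two products, and whatever an isolation rejects is missing from every later sample. Your aliquots are like those cleared extracts, with Pdu compartments as the absent ingredient. Expect no detectable dehydratase even at the start, which you could mistake for very rapid decay.

Although these particles are alike in size and share shell proteins, each standard purification recovers only its own detectable activity. We don't know why, so there is no established counterpart to acidifying the serum, and a blended protocol can't be trusted.

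Schedule two purifications first. Divide the culture before breaking the cells, and follow the carboxysome and Pdu protocols exactly. Assay both enzymes in both fresh preparations for your baseline, then try days 1, 3, 7, 14 and 28, drawing each enzyme's decay curve from its own compartment's preparation.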